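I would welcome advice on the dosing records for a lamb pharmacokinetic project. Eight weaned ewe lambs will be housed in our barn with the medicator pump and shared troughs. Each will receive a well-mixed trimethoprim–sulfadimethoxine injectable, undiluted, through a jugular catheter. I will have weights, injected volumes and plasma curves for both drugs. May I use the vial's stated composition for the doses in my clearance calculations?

You may. The deciding detail is that the product goes undiluted from vial to vein. Labelled proportions become unreliable when a concentrated stock is metered into drinking water, where sulfadimethoxine can arrive much as intended with only a small share of the trimethoprim. That calls for trough assays of both compounds, but your barn's pump plays no part in dosing.

Here is how I would proceed. Weigh each lamb on the dosing day, mix the vial and record the volume actually injected. Flush the catheter so that the whole dose enters, and draw blood from a separate line to avoid contamination.

For each compound, dose in mg/kg equals stated mg/mL times injected mL, divided by kilograms. Clearance is that dose divided by the area under the same compound's plasma curve, extrapolated to infinity.

Keep both plasma assays, as the drugs distribute and are eliminated differently, and their ratio in blood will depart from that in the vial. Take the administered doses straight from the stated composition.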